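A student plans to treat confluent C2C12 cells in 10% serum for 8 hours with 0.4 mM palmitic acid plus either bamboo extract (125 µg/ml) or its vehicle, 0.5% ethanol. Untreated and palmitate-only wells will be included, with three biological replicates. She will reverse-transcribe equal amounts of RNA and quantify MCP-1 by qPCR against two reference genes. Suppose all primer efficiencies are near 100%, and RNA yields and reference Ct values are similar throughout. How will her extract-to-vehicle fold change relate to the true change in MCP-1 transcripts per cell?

Her assay measures MCP-1 relative to the reference transcripts, so the step to check is whether those transcripts stay constant per cell. Loading equal RNA could conceal a general change in RNA content, since the target and references might all fall together. To distort a twofold result seriously, though, RNA per cell would have to shift by tens of percent. These are confluent cultures treated for only eight hours, so cell numbers should change little, and most of their RNA is long-lived ribosomal RNA. Similar yields from similar numbers of cells, together with steady Ct values for two references, leave little room for such a shift.

I also considered whether the extract, on top of palmitate, might poison the cells and lower MCP-1 that way. Enough death to explain a substantial fall should reduce RNA recovery or disturb the reference signals, and neither happens here. Losing a few cells would not itself lower the ratio, because they take their reference transcripts with them. Milder stress could affect MCP-1 transcription, but that would still be a real change in transcripts per cell. It would bear on why the extract works, without making her measurement wrong.

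The 0.5% ethanol could have some effect of its own, but it is present on both sides of her comparison, and the palmitate-only wells will show whether it alters the response. With primer efficiencies near 100%, treating each cycle as a doubling is also appropriate.

You can expect her extract-to-vehicle fold change to track the true change in average MCP-1 transcripts per cell closely, within ordinary qPCR error. She should normalize to the mean Ct of the two references and calculate 2^(−ΔΔCt) against palmitate plus vehicle. A ΔΔCt of +1, for example, would mean about half as many transcripts per cell, with no further correction needed.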